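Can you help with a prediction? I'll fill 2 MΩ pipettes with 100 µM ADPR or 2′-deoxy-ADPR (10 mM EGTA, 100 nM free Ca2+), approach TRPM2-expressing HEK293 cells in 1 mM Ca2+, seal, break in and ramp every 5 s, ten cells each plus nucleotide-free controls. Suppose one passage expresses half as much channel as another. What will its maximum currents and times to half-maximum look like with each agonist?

I start from current being channel number times open probability times single-channel current. Halving the number should halve the amplitude, while timing depends on nucleotide delivery and gating. Delivery through a 2 MΩ pipette takes roughly tens of seconds. A 2 pL cell at 100 µM holds about 10^8 nucleotide molecules against perhaps thousands of channels, so neither passage depletes its agonist.

Could nucleotide leaking during my approach activate P2Y receptors and prime the channels with Ca2+? Possibly, but the plume dilutes quickly and stops at sealing. After break-in, roughly 6 mM unbound EGTA enters on a similar timescale to the agonist and suppresses any leftover transient. To distort the comparison, priming would have to persist and differ between passages, which seems unlikely.

Ca2+ entering through TRPM2 also promotes opening, so fewer channels could mean weaker feedback. If it carries a few percent of a 1 nA inward current, I get roughly 0.1 mM/s entering the cell, against perhaps 0.2–0.3 mM/s of fresh EGTA. The buffer should cope through early activation, when feedback is mainly local to each pore and independent of channel number. Sustained currents of several nanoamperes could outrun it, modestly favouring the higher-expressing passage.

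Series resistance pushes the amplitude ratio the other way. At roughly 5 MΩ uncompensated, 2 nA costs 10 mV, which matters little, while 10 nA costs 50 mV and would noticeably compress the difference. I would compensate, particularly for the largest currents.

I therefore expect the lower-expressing passage to give about half the maximum current with each agonist, with broadly unchanged times to half-maximum. Any small delay will be hard to resolve with 5 s sampling and ten cells. In both passages, 2′-deoxy-ADPR should give larger, faster currents than ADPR at this low Ca2+, and nucleotide-free controls should stay near baseline.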